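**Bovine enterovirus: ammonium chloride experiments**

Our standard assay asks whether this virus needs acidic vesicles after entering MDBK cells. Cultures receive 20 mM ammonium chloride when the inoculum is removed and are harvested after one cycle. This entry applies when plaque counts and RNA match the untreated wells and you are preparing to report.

1. Withhold a negative conclusion. A dose tolerated from the outset may sharply inhibit when introduced during exponential growth. How often this happens is unknown.
2. Map one synchronized cycle, because your own curve sets the timing.
3. Dose separate wells after adsorption, then at close intervals before, during and after the rise, because sensitivity can be brief.
4. Match control medium changes and harvest together, so that log10(treated/control) is comparable across starts.
5. Report acidity as unnecessary only if no start inhibits and vesicles are demonstrably neutralized, since an ineffective dose also looks negative.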